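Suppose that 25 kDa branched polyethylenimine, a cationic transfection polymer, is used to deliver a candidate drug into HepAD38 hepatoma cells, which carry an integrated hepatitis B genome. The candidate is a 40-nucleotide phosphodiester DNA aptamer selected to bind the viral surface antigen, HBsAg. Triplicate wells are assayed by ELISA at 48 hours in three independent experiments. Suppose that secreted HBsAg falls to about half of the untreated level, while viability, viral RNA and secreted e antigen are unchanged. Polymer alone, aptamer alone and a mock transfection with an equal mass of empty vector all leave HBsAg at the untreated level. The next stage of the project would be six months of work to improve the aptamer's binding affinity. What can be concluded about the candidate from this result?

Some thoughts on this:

A halving across three independent experiments is well beyond ordinary ELISA scatter of 10 to 15%, so I accept the drop. Losing half the cells or half their secretory capacity should also have lowered e antigen. With that, viability and viral RNA unchanged, the effect looks selective for HBsAg.

Could the aptamer simply hide the antigen from the ELISA antibodies? A 40-mer weighs about 13 kDa, so an illustrative 1 µg/mL is 80 nM, against roughly 4 nM of antigen subunits at 100 ng/mL. That is enough for masking, but aptamer alone puts the same DNA into the medium and does nothing. Unless protection from nucleases makes a large difference, masking is unlikely.

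That leaves something requiring both polymer and DNA, so everything rests on how well the vector stands in for the aptamer. A 5 kb plasmid contains 10,000 nucleotides, meaning that equal mass supplies about 250 times fewer molecules. Each is held to the polymer by thousands of charges, whereas a flexible 40-mer has about forty and exchanges much more readily. The two complexes can therefore differ in size, unpacking and where they expose cellular membranes to polymer. Polymer alone does not reproduce that, and naked DNA barely enters cells.

Would such a nonspecific effect spare e antigen? It could, because HBsAg is a membrane protein that must assemble into lipoprotein particles, while e antigen leaves as a soluble protein. Disturbing lipid handling or particle trafficking could lower only HBsAg without changing RNA. Any short DNA complexed with this polymer might thus give the entire pattern.

I conclude that the aptamer–polymer complex lowers secreted HBsAg, but I am confident these controls cannot attribute that to aptamer binding. There is a substantial risk that the effect is independent of sequence, making better affinity irrelevant. I would hold the six months of work until scrambled, nonbinding 40-mers have been tested at the same dose and polymer ratio, and proceed only if the aptamer clearly outperforms them.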